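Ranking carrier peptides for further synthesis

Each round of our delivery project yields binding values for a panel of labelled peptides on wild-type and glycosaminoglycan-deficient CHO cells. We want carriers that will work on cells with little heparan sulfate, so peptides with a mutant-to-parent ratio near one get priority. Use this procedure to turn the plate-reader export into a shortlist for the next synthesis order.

1. Rank only data accompanied by a heparan sulfate (HS) stain from the same passage. Positive cells can dominate a fresh mutant culture in weeks. With a parent-like fraction f, even a completely HS-dependent peptide gives a background-corrected ratio of f, and may make the shortlist.
2. Where staining is missing, rerun the panel with 10E4 flow cytometry on both lines, an hour after trypsinisation and return to medium. Include viability and secondary-only controls. The rate of stock failure is unknown, and well averages cannot expose it.
3. Subclone any mutant showing a positive subpopulation, using 0.5–1 cell per well. Verify single colonies by microscopy and test about twenty, since many may be positive.
4. Store a negative clone and a positive sibling early, and restain every round so that drift cannot reorder the panel.
5. Remeasure binding on that pair on ice by cytometry, subtracting their respective unstained medians before calculating ratios, because autofluorescence can differ.
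6. Shortlist peptides that retain strong binding, and label them HS-independent only. The antibody does not report on other anionic surface molecules.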